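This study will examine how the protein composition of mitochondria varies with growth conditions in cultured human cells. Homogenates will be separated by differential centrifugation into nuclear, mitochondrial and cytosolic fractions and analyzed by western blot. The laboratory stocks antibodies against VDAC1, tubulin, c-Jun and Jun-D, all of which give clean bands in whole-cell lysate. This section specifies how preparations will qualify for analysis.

Nuclear contamination will be judged by histone H3, and an antibody will be purchased before work begins. The stocked Jun antibodies are unsuitable because c-Jun and Jun-D also localize to mitochondria in some human cells, including HepG2. Relying on them could exclude good preparations and prompt spins that only reduce yield. Their performance in lysate does not show where their targets reside. CREB, STAT3, RelA, MEF2D, estrogen receptor beta and the glucocorticoid receptor are ruled out on similar grounds.

Each preparation will pass through the following steps.

1. Nuclei will be sedimented at about 720 × g for 7 minutes. Only the upper 70% of the supernatant will be carried forward, and mitochondria will be collected from it at 10,000 × g for 12 minutes.
2. Every fraction will be loaded at the same protein amount, within 15–20 µg. To retain H3, which migrates near 17 kDa, electrophoresis will end before the dye front leaves the gel, and a 0.2 µm membrane will be used.
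3. Blots will be probed for H3, VDAC1 and tubulin. Any blot lacking strong nuclear H3 will be considered uninformative and repeated.
4. A mitochondrial fraction will qualify when VDAC1 is enriched, tubulin is faint and H3 is absent or barely visible on prolonged exposure.
5. Distinct H3 will trigger another low-speed spin or a new preparation with milder homogenization.

No qualifying fraction will be excluded for containing c-Jun or Jun-D. No cutoff or background correction will be based on them, since their mitochondrial shares are unknown. Evidence across cell types is limited, so any replacement marker will first be validated against H3 in the line concerned.

These criteria do not address endoplasmic reticulum or other organelles that sediment with mitochondria. Any claim of mitochondrial residence will require separate support, such as immunogold counts assessed against a secondary-only control.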